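Dear colleague,

A test adjusted to an easy target can overlook a harder one that is really there.

Antibody staining that reveals the protein LRRK2 in human immune cells can leave normal mouse cells looking like cells without the gene. Mice probably just make less, and extra gene copies bring it into view.

Likewise, an inhibitor dose chosen on one sensitive form of the proteasome, the cell's protein shredder, only partly blocks another form carrying the same target subunit. That subunit's contribution then reads too low.

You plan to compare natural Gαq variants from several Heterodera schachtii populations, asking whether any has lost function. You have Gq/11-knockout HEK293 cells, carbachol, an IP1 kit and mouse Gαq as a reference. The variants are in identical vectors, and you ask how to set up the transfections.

Mouse Gαq is your easy target. Conditions that satisfy it could make every worm variant look broken. Here, though, one adjustment may not suffice: nematode Gαq can remain silent with either the chaperone RIC-8A or extra M3 receptor, yet respond with both. Poor folding and weak coupling may each hide the signal.

Start each 10 cm dish with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector. Because other laboratories report mixed results, first test one variant with neither helper, each and both, against matched dishes lacking Gαq. Compare the variants only once that pilot gives a dose-dependent response.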